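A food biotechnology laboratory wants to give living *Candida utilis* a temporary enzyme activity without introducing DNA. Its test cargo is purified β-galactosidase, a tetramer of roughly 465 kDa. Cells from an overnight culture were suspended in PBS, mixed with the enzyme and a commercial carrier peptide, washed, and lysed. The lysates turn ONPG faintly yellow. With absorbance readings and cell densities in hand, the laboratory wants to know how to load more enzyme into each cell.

A large cargo invites removal of the cell wall, but the noncovalent peptide reagent Xfect delivers this enzyme about as well into intact cells as into spheroplasts. Digestion adds work and leaves fragile cells with no demonstrated gain. Keep the wall, and attend first to suspension buffer and then to growth phase. In *C. utilis*, early-log cells in salt-free MES can be expected to yield two to three times the activity of the standard PBS procedure.

1. Grow cells in YPD and harvest below an OD600 of 1. Dilute and regrow anything denser.
2. Wash and resuspend at about 4 × 10⁷ cells per mL in 10 mM MES, pH 6.0, without added salt.
3. Complex 4–5 µg of enzyme per reaction with Xfect for 30 minutes at room temperature. Prepare a control with enzyme alone.
4. Incubate with the cells for about 60 minutes at 20–37°C.
5. Wash with PBS. Cells needed for further growth should recover in YPD for 30 minutes at 30°C.
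6. Treat the assay portion with 1% trypsin in PBS for five minutes at 37°C, since washing leaves enzyme on the surface. Wash again and lyse.
7. Add ONPG, calculate OD420/(minutes × assay volume in mL × OD600), convert with a standard curve, and compare with the control.
8. Expose another portion briefly to 50 mM citrate, pH 4.0, return it immediately to PBS, and image with a permeant fluorogenic substrate, titrated to avoid saturation. The rim should fade while the interior stays bright.

Support for this procedure is limited to one reagent and one strain each of *C. utilis* and *Saccharomyces cerevisiae*, and small effects of wall removal remain possible. For your strain, compare MES and PBS at early and mid-log phase, assaying free enzyme in both buffers. Interior signal does not establish endosomal escape, so also confirm function in the intended compartment.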